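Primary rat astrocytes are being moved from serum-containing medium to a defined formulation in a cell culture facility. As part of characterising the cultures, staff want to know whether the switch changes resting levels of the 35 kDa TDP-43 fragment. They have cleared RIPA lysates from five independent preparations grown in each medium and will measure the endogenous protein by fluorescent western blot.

An unsaturated band's signal is approximately S = kA + B, where A is protein amount, k is detection efficiency and B is local background.

Full-length TDP-43 is abundant, so even a modest k gives a clear band. The fragment is scarce, so its kA can disappear into background noise. Even a fall of over half, as GSK3 inhibition can cause, then goes unnoticed. Longer exposure also raises B, and normalisation cannot recover missing signal.

The first task is therefore to secure adequate k through antibody choice. Immunogen overlap does not guarantee it, since Proteintech 10782-2-AP overlaps the fragment yet can miss it. Begin with Abcam ab57105 on PVDF, at 1:1,000 overnight at 4°C.

Laboratories disagree on this preference, and it may not extend to rat astrocytes. Compare both antibodies on control lysate, confirm the band by knockdown, and require enough signal to measure after losing more than half.

Then S − B tracks soluble amount. Divide the corrected fragment signal separately by the corrected loading control and full-length signals. Report both ratios, alongside full-length/loading control, relative to serum-grown cells.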